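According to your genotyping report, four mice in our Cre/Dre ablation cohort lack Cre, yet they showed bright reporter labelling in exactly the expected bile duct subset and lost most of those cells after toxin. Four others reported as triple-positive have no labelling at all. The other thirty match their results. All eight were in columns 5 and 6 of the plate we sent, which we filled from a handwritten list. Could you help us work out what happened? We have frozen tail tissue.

The likeliest explanation is that the samples in columns 5 and 6 were swapped or mislabelled. Four errors in each direction, confined to neighbouring columns, fit an exchange much better than a biological problem. Correctly restricted labelling followed by toxin sensitivity is strong evidence that the first four mice carry Cre. The swap could have happened when the list was read, when the plate was filled or during our processing, so we should check both ends.

Please send the original list and plate map to compare with our worksheet and raw results. If the discordant mice sit in pairs across the same rows, and exchanging the columns resolves all eight without creating new mismatches, that is very probably the answer. Any other mice in those columns need retesting too, since a swap between identical genotypes would be invisible.

To confirm it, send frozen tail from all of those mice, plus two or three that matched, in individually labelled tubes. We would extract fresh DNA and test Cre, Dre and the DTR reporter allele blind, with an internal amplification control and known positive, negative and water controls. If the tails were labelled from the same list, they could carry the same error, so include a fresh ear punch or a piece of the liver you analysed.

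If the new results match the phenotypes, the mix-up is confirmed, and rerunning any remaining original DNA will show whether an assay failure contributed. If a labelled mouse still tests Cre-negative, we would try an allele-specific assay, and only then consider Cre-independent recombination. If an unlabelled mouse really is triple-positive, check its identity and any tamoxifen records.

The other thirty results look sound, and you can probably keep all eight mice in the analysis once they are reassigned by DNA rather than phenotype. Hold off breeding or culling them until then. For the next plate, use a printed map and leave one asymmetrically placed well empty, so that shifts or rotations show up.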